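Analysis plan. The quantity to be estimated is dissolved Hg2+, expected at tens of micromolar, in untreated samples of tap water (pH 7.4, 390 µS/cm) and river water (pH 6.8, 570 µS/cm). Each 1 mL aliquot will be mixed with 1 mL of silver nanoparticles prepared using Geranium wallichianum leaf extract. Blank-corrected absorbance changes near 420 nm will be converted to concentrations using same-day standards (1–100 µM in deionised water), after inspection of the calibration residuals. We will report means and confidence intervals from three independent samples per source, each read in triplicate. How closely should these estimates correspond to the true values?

The readout responds to the amount and dispersion of metallic silver. Hg2+ oxidises and amalgamates the particles, reducing their plasmon absorbance, so other oxidants or aggregation could imitate it, while strong ligands could hide it.

Salt is the first candidate. These conductivities imply an ionic strength of roughly 5–9 mM, halved on mixing. Particles coated with plant material usually tolerate that, although calcium may cause slight aggregation. Both pH values are mild, and the chloride and hydroxide complexes of mercury formed in fresh water remain reducible by silver.

Organic matter could hide mercury, but it would have to sequester several micromolar to matter. A few milligrams per litre typically supplies well under 1 µM of strong sulfur sites, and the more abundant weak sites release mercury more readily. This would be serious at trace levels but should be modest at tens of micromolar.

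Residual chlorine in tap water, roughly 3–14 µM, could oxidise silver and matter at the low end of the range. However, the extract's polyphenols should consume much of it. Mercury-free samples should therefore read close to the blank, with at most a small positive offset.

The estimates should correspond reasonably well to the true values, within roughly 10–20% as a working expectation, with no gross bias in either water. The confidence intervals will describe scatter and omit any remaining matrix bias. A spike recovery for each source and a dechlorinated tap aliquot would quantify that bias if tighter accuracy is needed.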